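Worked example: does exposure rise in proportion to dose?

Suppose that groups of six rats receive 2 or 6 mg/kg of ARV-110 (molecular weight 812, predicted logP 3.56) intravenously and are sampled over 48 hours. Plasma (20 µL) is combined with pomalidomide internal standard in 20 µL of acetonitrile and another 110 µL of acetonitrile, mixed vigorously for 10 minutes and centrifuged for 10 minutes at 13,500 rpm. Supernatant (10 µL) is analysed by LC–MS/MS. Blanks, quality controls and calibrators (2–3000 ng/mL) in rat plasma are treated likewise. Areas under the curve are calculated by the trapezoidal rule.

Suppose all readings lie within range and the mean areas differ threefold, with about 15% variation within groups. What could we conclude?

Acetonitrile precipitates plasma proteins and releases bound drug. At 6.5 volumes per volume of plasma, it should keep this moderately lipophilic compound in solution, so the assay measures total plasma ARV-110. Pomalidomide is much smaller and may not track the drug's recovery or ionisation exactly. However, the calibrators undergo the same extraction in the same matrix, so a consistent difference is absorbed into the calibration, and any remaining common bias cancels between doses.

After intravenous dosing, the total area under the curve equals dose divided by clearance. If clearance is constant, tripling the dose triples the area, as found here. With six rats per group and 15% variation, the ratio has a standard error of roughly 9%, giving an approximate 95% confidence interval of 2.5 to 3.6.

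We can conclude that exposure over 48 hours rises approximately in proportion to dose between 2 and 6 mg/kg. This is consistent with linear kinetics, with no sign of saturated clearance in that range.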